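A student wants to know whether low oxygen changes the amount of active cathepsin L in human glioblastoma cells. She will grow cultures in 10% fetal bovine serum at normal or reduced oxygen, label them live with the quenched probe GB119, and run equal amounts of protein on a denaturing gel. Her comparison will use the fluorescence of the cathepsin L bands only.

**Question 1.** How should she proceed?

**Answer.** She should carry out the experiment as planned. GB119 selectively labels cathepsin L in cultured cells, so she can measure those bands on a single scan and compare the two oxygen conditions directly.

**Question 2.** When does labeling in serum give a misleading result?

**Answer.** Trouble arises when a band that needs no warhead is counted as activity. The non-quenched probe GB123 and its inactive analog GB125 both give such a band in serum-grown glioblastoma cells. It is strong, runs near 66 kDa and appears to be serum albumin. Someone who totals the lane will overestimate activity, and someone hunting for targets may mistake it for a new protease.

**Question 3.** Suppose she sees a faint band at 66 kDa. Does anything need to change?

**Answer.** No. GB119 normally leaves a weak band there, well above the ones she is measuring, so it never enters her numbers. The probe's poor labeling of cathepsin B is also irrelevant to her question. She should report the cathepsin L comparison without further adjustment.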